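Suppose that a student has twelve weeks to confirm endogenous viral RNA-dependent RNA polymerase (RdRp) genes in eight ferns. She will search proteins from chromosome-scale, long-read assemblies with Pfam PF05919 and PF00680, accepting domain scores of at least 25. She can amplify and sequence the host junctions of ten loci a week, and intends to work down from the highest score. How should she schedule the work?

The usual concern, that contigs will be too short to supply flanking primers, is largely removed by the chromosome-scale assemblies.

Her queue, however, treats strength of resemblance as certainty of identity. A model trained on examples rewards likeness to any of them. If a second family was mixed in, its members can earn high scores too, and raising the threshold cannot be trusted to remove them.

The source alignments of both profiles have included maturases and other reverse transcriptase (RT) relatives, and plants have plenty of these. In a broad, permissive search the overcount from these two profiles can be tenfold or much more, although the RT share among the top hits is unknown. Junction PCR would not expose the mistake, since a host maturase also has host flanks. She could spend weeks confirming insertions that never came from an RNA virus.

The schedule should therefore begin at the computer. She should build a tree from each source alignment, locate the RdRp and RT groups using characterised members, and, if both are present, make a profile from each. For every hit she subtracts the RT bit score from the RdRp bit score and retains positive differences. Known RTs and RdRps withheld from profile building show how small a difference is too close to call. She then removes proteins with strong RT BLAST matches or RT-like PalmScan cores, and requires two further lines of RdRp evidence. Only then should she book bench time, at one week for every ten survivors.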